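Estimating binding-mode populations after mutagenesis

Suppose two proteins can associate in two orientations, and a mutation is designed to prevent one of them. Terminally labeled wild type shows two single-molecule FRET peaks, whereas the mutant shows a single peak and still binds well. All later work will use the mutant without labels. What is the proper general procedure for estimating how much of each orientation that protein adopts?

Best answer:

Most people would first fit two Gaussians, find next to no area under one, and declare that orientation eliminated, citing wild type as the labeling control. But that control establishes only that both orientations tolerate the label to some degree. A fluorophore, terminal or otherwise, can disfavor one so much that a feeble mutation finishes off its peak. Take the fluorophore away and the supposedly blocked orientation may be the commoner one. Good affinity can come from the other orientation, and a larger sample retains the same bias.

The essential measurement is therefore the mutant itself, labeled and unlabeled, in one independent assay.

Prepare by modeling the label in each orientation and placing it clear of both interfaces and the mutation. Next, establish the assay. For mechanically distinct orientations, use force spectroscopy with site-specific attachment, counting only events that include unfolding of a known marker on each protein. Judge the full trace, as loss of a stabilizing domain can make a strong complex break weakly. Trust the assignments once the populations are constant across pulling speeds and opposing mutations push them in opposite directions.

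Compare the wild-type populations with those from FRET. If FRET underrepresents an orientation, expect it to flatter mutations against that orientation.

Now run both forms of the mutant, preferably with both forms of wild type. With f as the targeted fraction, calculate:

Odds = f/(1−f)

Label bias = labeled odds / unlabeled odds

Mutation effect = unlabeled mutant odds / unlabeled wild-type odds

Do not borrow a correction from wild type or another complex, since label and mutation can interact. Also, short contacts may sample association rates, so labels may not explain every difference between methods. Vary contact time if you need equilibrium values.

Report f for the unlabeled mutant, and cross-check by moving the label. Until then, its plausible range runs from roughly zero to nearly that of wild type.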